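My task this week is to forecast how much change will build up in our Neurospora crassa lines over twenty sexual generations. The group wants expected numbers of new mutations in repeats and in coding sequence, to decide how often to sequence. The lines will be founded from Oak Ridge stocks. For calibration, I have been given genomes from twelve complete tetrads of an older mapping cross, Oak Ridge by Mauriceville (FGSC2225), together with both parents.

The forecast multiplies a per-cycle rate, so I first need to decide whose rate applies. Mauriceville is a natural rid mutant, largely deficient in repeat-induced point mutation (RIP). RIP happens before the nuclei fuse, and a proficient partner doesn't rescue it. I expect single digits per cycle from that genome and something over a hundred from a proficient one. The pooled calls would look convincingly full of RIP while giving me about half the input our lines will experience.

1. I'll check rid in both parents and our founders, and arrange pilot crosses for founders of unknown competence.

2. I'll count each new 2:2 mutation once per ascus and trace it to a parent through flanking polymorphisms. Rare 3:1 events go in a separate table.

3. I'll split the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and everything else. Each class's count gets divided by the fraction of simulated mutations I recover there.

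4. I'll examine each parent's signature. Active RIP puts nearly 90% of mutations in duplicates, about 90% of them C-to-T or G-to-A, mostly clustered on one strand. A few scattered changes suggest deficiency.

5. I'll divide each parent's corrected counts by twelve. Once confirmed proficient, Oak Ridge supplies the forecast rate without any halving. I'll report Mauriceville separately, remembering that the evidence on it is limited and its defect may be partial.

6. I'll count Oak Ridge coding mutations directly, because scaling the total by the coding fraction would inflate them roughly tenfold.

7. I'll multiply the repeat and coding rates by twenty to get first approximations per descendant genome.

That projection ignores selection and the gradual loss of RIP targets, and vegetative growth between crosses needs its own rate. Since proficient strains vary widely, I'll also ask for several founder crosses before we fix the sequencing schedule.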